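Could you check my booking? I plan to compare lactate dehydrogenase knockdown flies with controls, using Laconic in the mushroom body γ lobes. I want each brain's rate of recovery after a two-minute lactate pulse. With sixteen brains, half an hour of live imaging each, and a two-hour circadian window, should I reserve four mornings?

Whenever a schedule is built around keeping samples intact, I ask whether the signal might outlast them. Spiders stored for years in strong ethanol still yield useful RNA, probably because drying protects fragments. Similarly, resting Laconic differences survive 30 to 45 minutes in ice-cold 4% paraformaldehyde, possibly through a preserved sensor shape, which lets people collect brains together and image afterward.

That only helps when the information exists in a single state that can be retained. You want a recovery rate from each brain, which takes repeated readings while its metabolism runs. A fixed brain offers one moment at most.

So reserve the four mornings and image live. Run two brains of each genotype per session, alternating their order. Record a baseline, give the pulse, and fit the return of YFP/CFP, which rises as lactate clears.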